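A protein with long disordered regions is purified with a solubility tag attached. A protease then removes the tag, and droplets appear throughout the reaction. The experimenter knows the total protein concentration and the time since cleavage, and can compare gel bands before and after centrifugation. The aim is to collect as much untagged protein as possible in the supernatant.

Protein above the saturation concentration, S, enters droplets, so at total concentration C the soluble fraction is roughly S/C, capped at one. If S is submicromolar, diluting 10 µM fivefold still leaves most protein pelletable. You must therefore raise S. Salt screens charges, but some condensates, including yeast Edc3 and Pat1, resist both salt and glycerol while dissolving in arginine. Aging increases the arginine required. Screen 0 to 750 mM pH-adjusted arginine within an hour, alongside salt, and keep the lowest concentration giving nearly complete recovery. Proteins differ, so verify each by gel.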